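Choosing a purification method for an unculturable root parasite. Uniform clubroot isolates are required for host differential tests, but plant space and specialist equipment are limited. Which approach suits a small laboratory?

I'd raise each isolate from one infected host cell. Its thousands of spores infect reliably, saving plant space, yet usually give a nearly pure isolate, probably because one genotype dominates each cell.

1. Propagate on susceptible canola for about five weeks at 20 °C. Use fresh, firm galls with mature spores, as other material may behave differently. Save some for parental DNA.
2. Digest chopped tissue in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature.
3. Under an inverted microscope, pick sharply outlined, spore-filled cells without leaks or internal boundaries. Pass each through water drops until no free spores remain.
4. Vortex each gently with small beads in 100 µl of water for about 12 minutes, and apply to three six-day-old susceptible seedlings in one pot.
5. Grow in unlimed or lightly limed peat at pH 5.5 to 6 and 20 to 25 °C, keeping it wet for the first two weeks. Prevent shared drainage.
6. Include uninoculated plants to detect contamination and fully dosed plants to confirm that conditions allow infection.
7. Wash and inspect roots at five weeks. Multiply each isolate separately on the susceptible host, and store some at −20 °C.
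8. Check every isolate, since some remain mixed. Screen with SNP markers showing both alleles in the parent, then confirm by outsourced sequencing at 40× or more, accepting about 1% mixed SNPs or less.

Test several isolates per gall, since one gall can hold several races.

With only a compound microscope, use single spores. Spread washed, diluted spores on 1% agarose, cut out a piece confirmed at 200× to 400× to carry exactly one, and place it on a seedling root of a susceptible host such as Granaat. Droplets of 0.5 to 1 µl confirmed to hold one spore also work. Success is often 10% or less, so allow about 100 seedlings per population and six to eight weeks. A micromanipulator is worthwhile mainly if you can borrow one or need many isolates.

If neither is practical, passage a single club two or three times at low dose. That takes few plants and gives the population's apparent pathotype, but the result may still be mixed, so describe it as a single-club isolate. Whichever you choose, avoid multiplying on resistant hosts, which selects for virulence.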